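When you deplete and replace cholesterol to test its role in red cell deformability, normal cholesterol content does not mean the cells have recovered. In fresh human red cells at room temperature, 0.9 mM methyl-β-cyclodextrin for 30 minutes followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes fully restores content. Yet the cholesterol-enriched domains at the rim stay missing, and passage through 1.2 µm filters remains about as poor as after depletion. A bulk assay would pass these cells, and you could dismiss a role for cholesterol without having restored its distribution.

Low total cholesterol does not explain the lasting filtration defect. The missing rim domains are a possible cause, but so is another lasting effect of cyclodextrin, such as phospholipid loss. Why the domains fail to return is unknown.

A bulk assay is still right for measuring how much cholesterol you removed or replaced, and this add-back does restore osmotic resistance and sphingomyelin domains. For filterability, expect little or no rescue with this regimen. With other regimens, temperatures or cell types, measure the function you care about before calling the cells recovered.

To claim that domains have returned, image live cells and count rim and central domains separately. One way is to label cells in suspension with 0.55 µM of the cholesterol probe mCherry-D4 for 25 minutes at 20 °C, wash, and allow four minutes each for attachment and spreading on poly-L-lysine. It is not established that restored domains predict normal filtration, so imaging cannot replace a functional test.

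Use fresh blood, because about two weeks at 4 °C in EDTA tubes reduces both domains and filterability. Split each sample into untreated, depleted and repleted aliquots, plus a control given a cyclodextrin–cholesterol mixture that leaves content unchanged. If that control filters poorly, suspect the reagent or handling. If it filters normally and the repleted cells regain only their content, report that add-back restored content but not filterability. The first thing to try then is a different add-back dose or duration, with imaging to see whether rim domains return along with function.

Above all, measure filterability alongside cholesterol content in all four aliquots, and accept the rescue only when both return to untreated levels.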